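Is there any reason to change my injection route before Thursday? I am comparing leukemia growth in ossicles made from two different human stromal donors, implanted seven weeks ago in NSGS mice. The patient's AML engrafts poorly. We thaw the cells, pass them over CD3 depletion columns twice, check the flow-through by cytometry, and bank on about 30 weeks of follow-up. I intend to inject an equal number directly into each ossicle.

Unsorted patient leukocytes contain T cells, and brief coating with the anti-CD3 antibody OKT3 does not physically remove them. When that is the only precaution, injection into an ossicle or bone can let them expand and cause graft-versus-host disease before a weak AML takes hold. Such preparations are better given intravenously.

Your cells go over CD3 depletion columns twice, so you have already removed the source of that problem. Keep Thursday's plan. Direct injection also suits your question, since it gives both kinds of ossicle the same starting dose.

Confirm depletion in your usual cytometry check and inject as intended. Weigh and examine the mice regularly, and stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14. At 30 weeks, or an earlier humane endpoint, analyze every ossicle individually, even if the blood stayed negative, and confirm patient mutations in sorted blasts.

Evidence on delivery routes is limited and labs report mixed outcomes, so use that CD3 stain to confirm that T cells stay below 1% in your own animals.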